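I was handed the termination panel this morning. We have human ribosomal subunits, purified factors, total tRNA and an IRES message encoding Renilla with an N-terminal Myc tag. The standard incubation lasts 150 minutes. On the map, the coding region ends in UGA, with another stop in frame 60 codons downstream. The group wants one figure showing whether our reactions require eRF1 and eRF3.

What will a ribosome do at UGA for that long without release factors? It will probably accept a wrong tRNA and continue, so I could get nearly normal light despite failed termination. I therefore need to see product length. Sixty codons at 0.11 kDa each would add 6.6 kDa. I will blot both conditions for Myc, look there and higher, and digest a portion with RNase A. An upshift that survives would support extension. Since other groups get mixed results, I will measure luminescence from the same tubes to see what holds here.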